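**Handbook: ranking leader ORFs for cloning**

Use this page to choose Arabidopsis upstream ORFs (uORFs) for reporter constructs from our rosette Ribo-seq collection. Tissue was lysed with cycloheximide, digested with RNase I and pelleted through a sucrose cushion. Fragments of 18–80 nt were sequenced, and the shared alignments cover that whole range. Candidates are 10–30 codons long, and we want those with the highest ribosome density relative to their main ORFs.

Most people would first divide uORF reads per codon by main-ORF reads per codon, and that is right for this collection.

1. **Read the recorded fragment range.** The ratio becomes suspect after a 27–36 nt cut, which removes the 21–25 nt footprints of ribosomes with vacant A-sites. These can concentrate near start codons, so short uORFs probably lose disproportionately. Our 18–80 nt range retains them, along with disome fragments.
2. **Assign monosome reads to codons as usual.** Use length-specific offsets and check periodicity, because some leader fragments do not come from translation. Disome reads get their own table, since each represents two ribosomes.
3. **Calculate the ratio from all monosome footprints.** Apply no correction, because that would compensate for reads already counted.
4. **Rank candidates and choose those consistent across replicates.** Tiny ORFs yield few reads, so a single high value may be noise.

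Labs disagree on the abundance and placement of short footprints. You can check ours by splitting the counts by length, but the combined ranking stands either way.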